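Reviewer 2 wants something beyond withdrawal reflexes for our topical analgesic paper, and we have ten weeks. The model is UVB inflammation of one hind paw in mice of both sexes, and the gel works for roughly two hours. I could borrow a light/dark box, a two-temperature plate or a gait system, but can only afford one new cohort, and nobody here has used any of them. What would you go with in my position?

I'd borrow the light/dark box and run place escape/avoidance, provided it can sit on mesh. It tests whether touching the inflamed paw is unpleasant enough to avoid, builds on your reflex testing skills and fits the gel's window.

Spend three weeks practicing on spare mice your protocol covers, adjusting the light until both sexes show a moderate dark preference. Include some with UVB, since settings that produce avoidance in males may not in females. If either sex fails, try stronger or more frequent pokes, or prior training in each chamber. Then run sham with vehicle, UVB with vehicle and UVB with gel, blinded and in small batches. Around 12 to 16 per group, half of each sex, will detect only a large effect.

Test at your established peak sensitivity, often 48 hours after UVB. Once the gel has dried and taken effect, allow ten minutes of exploration. Then, unless practice changed your settings, apply a 0.4 to 0.6 g filament every 15 seconds for 30 minutes, to the irradiated paw in the dark and the other paw in the light. Make the change in light time from the first to the last five minutes your endpoint, and plot the sexes separately. If UVB vehicle mice of one sex don't shift toward the light, report that sex as inconclusive rather than pooling.

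The plate is my fallback if practice mice won't explore the box or learn to avoid, though mice can dodge the heat by guarding one paw. Choose gait only if they visibly limp. Whichever you use, measure withdrawal thresholds afterward, within the two hours, so a negative result is interpretable.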